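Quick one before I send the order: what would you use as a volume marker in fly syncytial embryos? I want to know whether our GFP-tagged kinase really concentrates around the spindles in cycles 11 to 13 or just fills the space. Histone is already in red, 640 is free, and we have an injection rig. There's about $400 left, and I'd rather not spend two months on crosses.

I'd order a 70 kDa dextran with a far-red dye such as Cy5 or CF640R and inject it into your existing line. It needs no crosses, and a few milligrams should fit your budget. It is excluded from interphase nuclei and enters as the envelope becomes permeable in mitosis, showing how much space is available around the spindle. Check the size before ordering, because the common Alexa Fluor 647 dextran is 10 kDa. That is a workable fallback, but it enters interphase nuclei and may reach spaces your kinase cannot.

Start at 1 to 2 mg/mL in the needle, in 5 mM KCl and 0.1 mM sodium phosphate at about pH 7. Spin it at full speed for ten minutes before loading, and freeze the rest in aliquots. Inject roughly 1 to 2% of embryo volume at about an hour old, allow 15 to 20 minutes for spreading, and image away from the wound. Discard embryos with nuclear fallout or disturbed divisions.

Subtract background, then divide the spindle-to-cytoplasm ratio for GFP by the same ratio for dextran, using identical regions in the same plane and histone to match stages. A value near 1 suggests the kinase fills the space, while a value consistently above 1 supports real concentration. Expect the dextran itself to look brighter at the spindle, because organelles are excluded there. Measure at metaphase, once dextran entry has plateaued, or its lag will look like kinase enrichment. Image an uninjected embryo too, to check for histone signal in the far-red channel.

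If the effect is absent or only 10 to 20%, inject the dextran with purified GFP into embryos carrying just the red histone. That shows what an inert protein scores in your assay, still without crosses. Dextran has some affinity for the spindle region in worm embryos, which may not hold in flies. If it is more enriched than free GFP, it could mask your kinase, so use free GFP's score as the baseline.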